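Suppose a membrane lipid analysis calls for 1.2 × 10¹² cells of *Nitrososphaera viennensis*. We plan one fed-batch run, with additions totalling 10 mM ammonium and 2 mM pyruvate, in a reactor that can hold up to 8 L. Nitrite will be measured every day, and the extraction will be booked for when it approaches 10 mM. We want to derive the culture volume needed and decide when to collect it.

Begin with what each quantity records. Nitrite accumulates whenever ammonia is oxidized, whereas cell number increases only when cells divide. If Y is the number of new cells per unit of nitrite, a small step in the run gives

dX = Y dN,

where X is cells per mL and N is nitrite in mM.

Early on, Y is about 3.4 × 10⁷. Neglecting the inoculum, X = 3.4 × 10⁷ × N. Extending this line to 10 mM predicts 3.4 × 10⁸ cells/mL and suggests that 3.5 L would do.

With the planned additions, however, Y drops to about zero from around 6 mM nitrite, while N keeps increasing. Summing over both stretches gives

X ≈ (3.4 × 10⁷ × 6) + (0 × 4) ≈ 2 × 10⁸ cells/mL.

The 3.5 L would then contain only 7 × 10¹¹ cells, about 40% short. Nitrite readings cannot reveal this, so X must be measured separately. The procedure follows from that.

1. Size the run on the plateau density. The volume is 1.2 × 10¹² ÷ (2 × 10⁸), or 6,000 mL. Use 7 L for a margin.
2. Supply pyruvate at half the total ammonium, which is 5 mM across all feeds. This is a workable proportion, but its effect on the fed-batch plateau is untested, so keep the full volume.
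3. From about 5 mM nitrite, extract DNA from a known volume each day. Calibrate against 16S qPCR and calculate X as DNA in fg per mL divided by 3.4. The plateau corresponds to about 0.7 µg of DNA per mL.
4. Multiply X by the culture volume in mL to get the total available.

Book the extraction for when nitrite is expected to reach about 6 mM, and harvest as soon as the measured total covers 1.2 × 10¹² cells plus handling losses.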